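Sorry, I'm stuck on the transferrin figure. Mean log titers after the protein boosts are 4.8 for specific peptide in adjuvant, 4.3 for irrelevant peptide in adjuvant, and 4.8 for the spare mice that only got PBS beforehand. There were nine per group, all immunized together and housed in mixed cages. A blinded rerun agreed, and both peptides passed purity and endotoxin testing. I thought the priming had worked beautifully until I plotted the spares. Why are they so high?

The spares are probably showing the normal response to your protein boosts, and it's the irrelevant-peptide group that is about threefold low. As it stands, specific priming gives no net gain in total titer over PBS. With your design and checks, I'd consider three explanations:

- My first suspect is that the irrelevant peptide isn't inert, since your specific group had the same adjuvant and matches PBS. An unrelated peptide in adjuvant can lower the later antibody response, even if it is pure, lacks homology and raises no detectable response just after priming. It may divert immune resources, but the mechanism and how often this happens are uncertain.
- The adjuvant pretreatment dampens the later response, and the specific peptide only recovers the loss. This is especially plausible with a Freund's-type depot draining to the same nodes as the boosts. If so, boost at a distant site, wait longer, or use a milder adjuvant.
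- The boosts have driven both high groups to a plateau, hiding a real head start. That wouldn't itself explain the low controls, but a single, smaller protein dose would expose any benefit.

First, plot the individual mice and check the confidence intervals, since half a log with nine per group could be chance if the scatter is wide. Then titer any saved bleeds from before and just after the first boost. If the specific group rose ahead of the spares, priming probably did work. Also test the final sera against both peptides. IgG to the irrelevant one would show it isn't inert, though not prove suppression, and antibody to the specific one can rise without changing the total titer.

Next time, randomize mice to PBS, adjuvant alone, specific peptide, the current control and a second unrelated peptide, with all peptides in adjuvant. Keep at least nine per group, and bleed before the first protein dose and 7, 14 and 21 days afterward. If adjuvant alone and both controls fall equally below PBS, the adjuvant is responsible. If the original control falls below adjuvant alone, replace it. Claim enhancement only if the specific peptide also beats adjuvant alone.

If titers remain ambiguous, test priming directly by restimulating draining node cells with peptide and whole transferrin about ten days after the peptide injection. A response to peptide alone suggests you need another epitope. Meanwhile, keep the spares in the figure, because they change its conclusion.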